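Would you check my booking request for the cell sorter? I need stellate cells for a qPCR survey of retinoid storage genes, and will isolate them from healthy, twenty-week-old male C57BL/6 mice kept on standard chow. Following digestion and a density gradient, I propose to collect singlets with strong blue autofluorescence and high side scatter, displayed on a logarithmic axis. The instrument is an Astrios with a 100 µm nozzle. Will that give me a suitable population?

A hurried review might tell you to cut off the most granular events, which would needlessly throw away stellate cells. That precaution belongs to hypertrophied cells from mice on a choline-deficient, high-fat diet (CDAHFD), sorted by green autofluorescence. In those preparations, the top of the side-scatter range yields mostly opaque cells lacking defined droplets, and the medium band is richer in intact ones.

Your mice are healthy and eat chow, so you will be collecting quiescent cells by their blue retinoid fluorescence. The conventional gate gives pure preparations of these.

Do the digestion, gradient and sort on the same day, and shield the suspension from strong light because retinoid fluorescence fades. Remove debris and doublets, display blue fluorescence against logarithmic side scatter, and draw around the distinct bright population, including its granular end. Make your normal purity and viability checks on a small aliquot. Count the recovered cells if you need a fixed input, then lyse promptly for RNA.

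Submit the booking with the gate exactly as you have described it.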